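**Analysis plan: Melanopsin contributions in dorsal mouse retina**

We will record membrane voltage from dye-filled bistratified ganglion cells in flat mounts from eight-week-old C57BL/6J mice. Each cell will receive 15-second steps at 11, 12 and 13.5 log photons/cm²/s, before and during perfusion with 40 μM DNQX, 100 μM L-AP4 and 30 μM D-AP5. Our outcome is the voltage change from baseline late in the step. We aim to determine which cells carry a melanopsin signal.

Conventionally, anything surviving these drugs is credited to melanopsin, but OFF signaling can persist, producing sustained hyperpolarization and offset bursts. We will therefore classify cells only after adding the GluK1 kainate antagonist ACET (1 μM).

Hyperpolarization largely abolished by ACET will count as OFF leakage, provided it persists in time-matched controls. Only slow, intensity-dependent depolarization surviving ACET will count as melanopsin-driven. Because reports from different laboratories conflict, we will check for leakage in our own tissue, comparing voltage before and after ACET, as population spike counts could overlook it.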